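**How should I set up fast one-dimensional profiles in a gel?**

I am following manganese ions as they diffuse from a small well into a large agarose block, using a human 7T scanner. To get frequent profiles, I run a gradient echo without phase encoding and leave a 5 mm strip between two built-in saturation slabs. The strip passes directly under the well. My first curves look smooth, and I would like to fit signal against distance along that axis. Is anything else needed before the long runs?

Image the strip with phase encoding on and measure its real width. A slab's transition width is roughly proportional to its thickness divided by the pulse's time-bandwidth product. Slabs that cover a large block can therefore leave a strip several times wider than the gap. Your readout sums all of it, including off-axis gel containing less manganese, and the curves will still look smooth.

Calibrate on a similar, uniform block.

1. Keep the timing of your real experiment, and acquire a reference without saturation.
2. For thickness T and signed gap G, centre the slabs at ±(T + G)/2. Negative G means overlap, so 80 mm slabs with G = −2 mm sit at ±39 mm.
3. Begin at +5 or +6 mm and reduce G in steps. Carry on into overlap only while the centre retains enough signal. Even a small positive gap can cost about a third of it.
4. Average about ten cross-strip profiles per setting. Measure the full width at half maximum (FWHM), and divide centre signal by the reference value.
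5. Calculate leakage as outside signal divided by total signal. Use both the FWHM and your intended 5 mm as boundaries, since the first flatters a broad strip.
6. Fix the narrowest setting with adequate temporal SNR, and report the measured width. Recheck width and centring each session.

In heads, standard slabs give about 6–9 mm. Some set-ups manage that with a positive gap and others need overlap, for reasons that remain unsettled. Gel may behave differently, and manganese speeds recovery from saturation, so also check an image with manganese present.

If you need about 4 mm, more overlap will probably cost too much signal. You would instead program two thin, sharp bands to define the strip, plus two thick outer bands whose soft edges stay well away from it.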